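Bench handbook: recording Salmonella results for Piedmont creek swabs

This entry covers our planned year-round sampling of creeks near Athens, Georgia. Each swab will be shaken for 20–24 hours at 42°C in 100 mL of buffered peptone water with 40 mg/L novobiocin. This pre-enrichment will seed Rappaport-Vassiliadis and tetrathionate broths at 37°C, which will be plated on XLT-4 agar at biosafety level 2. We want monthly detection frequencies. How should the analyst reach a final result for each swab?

1. **Whenever both broths are negative, streak the pre-enrichment itself onto XLT-4.** In southeastern creek swabs grown under our conditions, relying on the broths can forfeit about a fifth of positives or more.
2. Hold all pre-enrichments until results are final, so that this is possible. Refrigeration is the first option to try, as the best storage is undetermined.
3. Incubate the plate at 37°C for 24–48 hours, allowing slower colonies to appear.
4. Purify suspects and confirm them with Salmonella antiserum, because appearance alone can mislead. Resolve weak reactions by PCR.
5. Score any confirmed isolate as positive and note its route. Use identical routes every month, because seasonal changes in broth recovery can mimic absence.

A new analyst might ask, "So if I add this plate, am I sure to catch everything in our creeks?"

No. It recovers Salmonella that the broths miss in just this kind of sample, but how much still escapes is unknown. Keep both broths, add the plate, and write "not detected" when all three are negative.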